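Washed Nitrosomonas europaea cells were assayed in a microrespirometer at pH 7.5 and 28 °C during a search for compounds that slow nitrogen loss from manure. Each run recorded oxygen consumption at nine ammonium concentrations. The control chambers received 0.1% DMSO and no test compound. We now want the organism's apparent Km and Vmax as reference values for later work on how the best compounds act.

The natural first move is to fit the controls to v = Vmax × S/(Km + S), where v is rate and S is substrate concentration. However, that describes cells exposed to solvent. DMSO at 0.1% can reduce both parameters by approximately 10% to a third with no change in growth, and Nitrosospira multiformis appears more sensitive than N. europaea.

Suppose both are multiplied by a factor a. The observed rate becomes:

v = a × Vmax × S/(a × Km + S).

At low S, this approaches (Vmax/Km) × S, and a cancels. At high S, it approaches a × Vmax. The curve remains a perfect hyperbola, so neither fit quality nor Vmax/Km exposes the change. This resembles uncompetitive inhibition without proving that mechanism.

DMSO curves alone therefore cannot reveal a. Nor can you borrow its value, since laboratories disagree and the effect may not occur everywhere. You must measure it.

1. Split four independent washed cultures between solvent-free medium and 0.1% DMSO. Add 0.05% and 0.2% to examine dose dependence.
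2. Run the curves side by side to saturation, where they differ most.
3. Keep pH and temperature fixed, and state whether S means total ammonium or free ammonia. The free fraction is 1/(1 + 10^(pKa − pH)), with pKa about 9.15 at 28 °C.
4. Fit every curve separately. For each parameter and culture, calculate d = ln(DMSO estimate/solvent-free estimate).
5. Obtain 95% intervals as exp(mean(d) ± t × SD(d)/√n), where t = 3.18 for n = 4. The old controls are reusable only if both intervals lie within your required tolerance. Merely including 1 is insufficient.
6. Report solvent-free means and confidence intervals as the reference, with solvent bias stated separately.

For the mechanism work, dissolve compounds directly in medium where solubility allows. Otherwise, keep DMSO minimal and equal across doses, and include both solvent-only and solvent-free controls.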